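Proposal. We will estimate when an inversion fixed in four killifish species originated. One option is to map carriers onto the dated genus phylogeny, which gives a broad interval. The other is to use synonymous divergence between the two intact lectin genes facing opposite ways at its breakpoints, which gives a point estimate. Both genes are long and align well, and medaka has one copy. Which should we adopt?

Review. The sharper method measures an associated event, while the broader one tracks the event itself. Precision is no advantage if the association permits a head start, because the narrow answer can lie wholly on the old side of the truth.

The lectins could have such a head start. Had they duplicated in tandem after the split from medaka, a later inversion between them would have put one at each end, reversed. This is easily mistaken for copies generated at staggered breaks, and would credit the inversion with the genes' whole age. Drosophila inversions do this too often for an appeal to simplicity to be safe. Whether this fish inversion did needs checking.

Adopt the phylogenetic interval, running from the four species' common ancestor to their split from the nearest noncarriers. Look in those noncarriers for a tandem pair, and align the breakpoints with their uninverted sequence. Quote the lectin date, calculated with a killifish rate, as an approximate maximum. It earns the status of an inversion date only if it fits the interval and shared intergenic sequence or gene remnants support copying during the break.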